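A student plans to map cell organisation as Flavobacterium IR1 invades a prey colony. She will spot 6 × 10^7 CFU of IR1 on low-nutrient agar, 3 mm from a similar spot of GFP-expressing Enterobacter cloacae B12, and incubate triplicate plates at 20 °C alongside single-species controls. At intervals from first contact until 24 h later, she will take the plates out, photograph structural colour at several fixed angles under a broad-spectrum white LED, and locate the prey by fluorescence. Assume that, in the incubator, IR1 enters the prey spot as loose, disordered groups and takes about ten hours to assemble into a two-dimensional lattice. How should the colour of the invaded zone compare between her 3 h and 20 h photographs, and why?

Structural colour in IR1 arises when light scattered by regularly spaced, aligned cells interferes constructively. The spacing and viewing geometry set the hue, while the extent of ordering largely sets the brightness. Loose, disordered groups scatter diffusely, so IR1 can be present in the prey spot without producing iridescence.

One possible complication is that the viewing light could alter packing or attack, through a light response, warming or drying. To change the comparison, it would have to create a lattice within three hours or delay assembly by about ten. The plates spend nearly all their time in the incubator, and brief LED and fluorescence exposures are unlikely to do either. A plate imaged only at 20 h would provide a check if the sessions become lengthy.

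The invaded zone also contains regions of different ages, because the front keeps advancing. At 20 h, only areas entered during roughly the first ten hours will have had time to order. This affects how far the colour extends but does not remove the contrast.

At 3 h, the invaded zone should therefore look dull, with little or no angle-dependent colour, even if the parent IR1 colony is bright. At 20 h, the earlier-invaded areas should show bright, angle-dependent colour, probably mainly green at suitable angles, with a duller fringe wherever invasion is still advancing. The change reflects assembly of the lattice, so the colour maps organised IR1 and lags behind the true invasion front.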